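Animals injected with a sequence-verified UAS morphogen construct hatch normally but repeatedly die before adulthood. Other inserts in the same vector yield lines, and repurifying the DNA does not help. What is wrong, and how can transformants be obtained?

The likeliest cause is leaky expression of the morphogen. UAS vectors have some basal activity without GAL4, and injected animals carry many plasmid copies, so even a little of a potent secreted signal can disrupt development. Normal hatching argues against injection damage, while the other inserts and repurification largely clear the vector and the prep.

First confirm that the host stock carries no GAL4 driver, which would cause the same problem and is solved by changing host. The most direct test is then to inject a frameshifted version alongside the real construct at the same concentration. If only the frameshifted version gives healthy adults, the protein is responsible.

To obtain transformants, I would start the first step now and try the second while cloning:

1. Move the insert to an attB UAS vector with gypsy insulators flanking the cassette. This can give lines when untagged Wg or other Wnts are lethal in pUASTattB. Results for Wg vary between labs, and other morphogens may behave differently, so inject 200 to 300 embryos alongside a harmless control and check survival before scaling up. Use phiC31 with a germline integrase source and an efficient site such as ZH-86Fb, attP2 or attP40. Keep the backbone and site the same for constructs you will compare.
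2. Lower the dose to about 100 and 50 ng/µl in small volumes, and rear at 18°C in uncrowded vials. This may not be enough, so inject more embryos only if survival recovers. Cross every surviving adult individually, including malformed ones, because their offspring carry just one copy and are often healthy.
3. If deaths persist, block expression with an FRT-flanked transcriptional stop cassette between the promoter and the coding sequence. Once lines exist, use FLP to remove the cassette in the germline, or only in the tissue of interest if the excised line is unhealthy.
4. If FLP does not suit the experiment, move the insert to a vector with a less leaky core promoter, such as DSCP, accepting that induced expression may also be weaker.

Keep several independent lines over balancers, since homozygosity doubles any leak. Finally, cross them to a well-characterised driver, supplying FLP if needed, to confirm that the transgene still gives the expected phenotype.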